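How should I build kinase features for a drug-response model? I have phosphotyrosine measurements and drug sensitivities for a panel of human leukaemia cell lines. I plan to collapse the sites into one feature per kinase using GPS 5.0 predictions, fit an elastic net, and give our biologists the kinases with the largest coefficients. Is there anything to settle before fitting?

Most people would select the high threshold, expecting cleaner features. With GPS 5.0 tyrosine models, that backfires: substrate sets overlap more at a 4% false-positive rate than at 15%, and the overlap spans distant families. Your features become near copies, so the coefficients cannot reliably single out a kinase.

Before fitting, take unfiltered scores for known phosphosites on one proteome and build sets at 15%, 9% and 4%. Compute J = |A ∩ B|/|A ∪ B| for all pairs, and tally kinases with any J around 0.5 or higher. Use the setting with the smallest tally that retains enough sites. Expect that to be 15%. Combine any remaining strongly overlapping kinases into one feature.

The models may reserve their top scores for the same well-studied sites, but that is only a hypothesis. You can probe it by dropping the most connected sites and recomputing J, and by seeing whether kinases per site at 4% increase with database listings.

Repeat this for any other predictor or kinase class, where tightening often helps. Distinct features still need biological validation.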